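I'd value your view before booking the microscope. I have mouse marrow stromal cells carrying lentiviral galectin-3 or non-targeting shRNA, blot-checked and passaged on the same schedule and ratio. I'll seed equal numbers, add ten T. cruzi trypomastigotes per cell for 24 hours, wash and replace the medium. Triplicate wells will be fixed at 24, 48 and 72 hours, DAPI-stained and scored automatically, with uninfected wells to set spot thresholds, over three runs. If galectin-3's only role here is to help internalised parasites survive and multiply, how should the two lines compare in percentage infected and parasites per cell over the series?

Unequal host growth is the first thing I'd weigh, since division dilutes parasites. Amastigotes double roughly every 12–18 hours after a lag of about a day, giving around six- to sixteenfold growth between 24 and 72 hours. Your cells might double once or twice. Faking a twofold deficit would take a whole extra host doubling, or heavy selective loss of infected cells. Your shared passage schedule argues against such a growth gap, and nuclei counts would expose either problem.

Egress could also cut counts, but it usually begins around days four to five, after your last point if you time from parasite addition. Crowded amastigotes may merge at 72 hours, trimming the difference without reversing it.

Expect similar percentages infected and parasites per cell at 24 hours, with knockdown perhaps slightly lower because early killing can occur during exposure. The lines should then separate, with control burden rising severalfold and knockdown burden rising less or falling, most clearly at 72 hours. Percentage infected should stay roughly level or drift down in controls, and fall further in the knockdown to the extent that cells clear their parasites completely. Parasites per infected cell will be the more sensitive measure. I'd book the microscope.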